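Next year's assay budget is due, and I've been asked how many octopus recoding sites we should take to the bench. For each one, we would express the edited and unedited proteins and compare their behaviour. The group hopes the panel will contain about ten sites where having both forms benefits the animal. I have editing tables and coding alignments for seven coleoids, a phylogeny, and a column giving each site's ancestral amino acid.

If a fraction f of shared, strong sites is adaptive, a random panel needs about 10/f sites to contain ten on average. So the budget hangs on f.

It's tempting to cross off edits that return to the ancestral residue and count the rest as good candidates. Yet a formerly tolerated G fits useful editing just as well as repair, and a novel residue might simply be better encoded outright. I need to estimate f from missing substitutions across all the sites.

For each path ending in an octopus, I'll leave that octopus out of conservation filtering and ancestral editing calls, or I'd lose the very sites that became G. A site qualifies when two other species edit it, one or both descending from the path's ancestor. Its level is their average.

Above 10%, my recoding and silent counts are N and S. Below 5%, they are Nw and Sw. Taking weak sites to prefer A, and stronger unwanted edits to be purged no less efficiently, NA = S × Nw/Sw is the ceiling on strong sites preferring A. Were editability useless, at least NG = N − NA would prefer G.

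Ancestral adenosines kept in two other species supply the background A-to-G rates, RN for nonsynonymous changes and RS for synonymous ones. The substitution floor is NA × RN + NG × RS. I'll simulate it with normally distributed editing and substitution rates, using binomial variances, and Poisson values for NA and both counts. P is how often the total is no higher than observed. Then f is the portion of N I must remove as never substituting to make the median agree.

Published conclusions point both ways, without explanation, so I'll recalculate with different species, then with different ancestral calling rules. Trees and thresholds need varying too, and I'll try backgrounds within edited genes, over 200 bases from recoding sites. Agreement between overlapping paths isn't independent support.

I'll submit a range for 10/f, noting that it can't pick the winners. If the deficit vanishes, or there are too few substitutions to judge, I'll say these data can't justify a panel size.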